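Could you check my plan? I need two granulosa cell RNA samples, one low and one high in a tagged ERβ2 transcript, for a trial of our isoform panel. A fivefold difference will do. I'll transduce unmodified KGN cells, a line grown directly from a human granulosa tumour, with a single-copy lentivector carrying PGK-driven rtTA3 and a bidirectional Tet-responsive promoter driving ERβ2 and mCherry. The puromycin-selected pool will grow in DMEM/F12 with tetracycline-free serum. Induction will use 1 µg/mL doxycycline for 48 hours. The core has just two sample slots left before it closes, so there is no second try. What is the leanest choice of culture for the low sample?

It helps to picture two wells split from your selected pool, one given doxycycline and one left alone. Both have been through the same transduction, puromycin selection and passaging, and both contain the same mixture of integration sites. Only the last 48 hours differ. Doxycycline can affect mitochondria and growth a little at this dose, which would matter in a study of ERβ2 biology, but hardly matters when you simply need two levels of one transcript.

The main thing that could narrow the gap is leak, meaning transcription without the drug. Some integration sites will leak more than others, but a pool averages them. With one copy per cell and tetracycline-free serum, induction should be tens of times or more above that background. Nor does the history of these cells suggest trouble. KGN was not made by introducing an immortalising construct, so there is no leftover Tet regulator or viral protein expected to interfere with your vector. A little leak is actually useful, because it gives the panel something low to measure. Untransduced cells would have no tagged transcript at all.

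Next, consider what both wells share. Any native ERβ2 would add to both readings if the panel cannot distinguish the tag, but it should be small beside the induced transcript. Vector DNA carried into the RNA could also add to both, though one copy per cell contributes little after routine RNA preparation. Finally, some puromycin-resistant cells may silence the inducible promoter. In a freshly selected pool, that is unlikely to pull the difference below fivefold, and mCherry already shows whether induction has happened.

Use a well of the same transduced pool without doxycycline as your low sample, grown in the same medium and harvested alongside the induced well. I am confident that this pair will clear fivefold, and your plan needs no extra culture.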